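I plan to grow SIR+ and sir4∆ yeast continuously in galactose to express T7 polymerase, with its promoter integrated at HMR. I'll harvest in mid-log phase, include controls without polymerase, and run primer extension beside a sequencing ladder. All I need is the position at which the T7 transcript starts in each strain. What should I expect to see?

One reading after prolonged stimulation can understate an effect that has since eased. An aortic clip in a pregnant rat nearly stops flow at first, yet the deficit looks milder days later, probably through compensation.

Your strains will converge as well. Silencing represses T7 transcription about 200-fold two hours after raffinose-grown cells receive galactose, and only about 2.5-fold with continuous exposure. But that can spoil a conclusion only if it depends on the amount of RNA. You are reading a position, and extra copies of a transcript darken its band without moving it.

Use your galactose cultures as planned. Expect a polymerase-dependent band at the T7 promoter's usual start site in both strains, somewhat fainter in SIR+, and read its position from the ladder.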